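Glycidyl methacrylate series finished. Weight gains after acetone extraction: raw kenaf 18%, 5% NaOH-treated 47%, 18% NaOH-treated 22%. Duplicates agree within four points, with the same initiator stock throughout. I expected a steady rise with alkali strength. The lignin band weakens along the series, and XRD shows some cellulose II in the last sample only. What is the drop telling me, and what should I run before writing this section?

The drop looks real and most likely reflects lower accessibility. Mild alkali removes wax, hemicellulose and some lignin, opening the fibre. At 18%, the wall swells enough to mercerize partly and can then collapse on drying (hornification). Cellulose II confirms that swelling but doesn't itself explain the drop, since mercerization often improves reactivity.

I would run these in order:

1. Graft never-dried and dried portions of one 18% batch, with a 5% control, taking dry mass from separate samples. Recovery in the never-dried portion supports hornification. Include a dried portion stirred in the reaction water for 24 hours at room temperature first, since dried, mercerized fibre may graft poorly until it reswells. If that restores the gain, the collapse is largely reversible, and you should repeat the series with the same soak throughout before ranking the treatments.

2. Check for retained alkali, which can disturb initiation and open the epoxide. Soak the fibre and measure the pH. If it is alkaline, rinse with dilute acetic acid, wash well and regraft.

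3. Take all three fibres through the reaction and extraction without monomer, since unequal mass losses would skew your gains.

4. Measure water retention as an accessibility check, and compare normalized ester and epoxide bands, near 1730 and 905 cm⁻¹, against each ungrafted fibre.

5. Add 10% and 14% treatments, with XRD, to see whether the decline coincides with the appearance of cellulose II.

If time is short, do the first three. Should none explain it, report that 5% was the best treatment tested, and offer reduced accessibility or loss of readily grafted hemicellulose as possible reasons.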